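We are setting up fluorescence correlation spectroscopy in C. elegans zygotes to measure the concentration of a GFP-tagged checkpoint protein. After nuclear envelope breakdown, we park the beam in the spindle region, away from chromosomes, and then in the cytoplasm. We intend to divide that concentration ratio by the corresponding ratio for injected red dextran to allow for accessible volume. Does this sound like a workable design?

Change the volume reference to nonreactive, red-labeled polyethylene glycol (PEG). Dextran accumulates in the spindle region after breakdown, and counting molecules will register that excess just as imaging does. If it is enriched f-fold, your answer will be f-fold too low, which could conceal modest recruitment entirely. Other dextran sizes accumulate on much the same schedule, whereas PEG does not accumulate.

Pick a PEG that intact pronuclei exclude, with 20–40 kDa as a first guess for a 70 kDa protein. Deliver it to the gonad at least three hours ahead. Support for this choice is still thin, so take a tracer-only time series and verify that spindle and cytoplasm become about equally bright. Compare the endpoint with free GFP in other embryos, and switch dye or polymer if there is a clear excess.

Collect your correlation measurements during that plateau, avoiding centrosomes. Calculate R = spindle concentration/cytoplasmic concentration for each color, then E = R_protein/R_PEG. Report R_protein too, since the adjustment should be small. E above one supports enrichment but does not identify its cause.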